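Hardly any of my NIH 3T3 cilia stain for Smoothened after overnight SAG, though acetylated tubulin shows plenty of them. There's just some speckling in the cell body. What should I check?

I'd suspect the Smoothened staining first, since many Smo antibodies struggle with endogenous protein and the speckles may just be background. The quickest way to separate poor detection from a failed response is Gli1 qPCR on SAG and vehicle wells. Strong induction points to the staining, while little or none points to the SAG or cells.

1. Check the antibody and fixation. Use an antibody shown to detect endogenous mouse Smo in cilia, ideally an aliquot that works in another lab. Start with fresh 4% PFA for ten minutes, 0.1 to 0.2% Triton for ten minutes, and a few primary dilutions overnight at 4°C. Compare methanol at -20°C for five minutes, since some epitopes are sensitive to fixation.

2. Check the SAG. Use a fresh aliquot at 100 to 200 nM for 18 to 24 hours, and recheck the dilution. More isn't better, as pathway activation falls off above roughly 1 µM. Shh ligand is a useful independent positive control.

3. Check the cells. Grow them to confluence, then give them about 24 hours in 0.5% serum and add SAG in the same medium. NIH 3T3 stocks can lose responsiveness while still making cilia, so thaw an earlier passage if neither agonist induces Gli1.

4. Check the imaging. Take z-stacks with a 60x or 63x oil objective and set the exposure for cilia, even if the speckles saturate. Include a coverslip without the Smo primary, because bright acetylated tubulin can bleed through and mimic success. If the speckles persist there, spin down or replace the secondary.

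For the next run, compare vehicle and fresh SAG under both fixations, with matching wells for RNA. Most cilia should be Smo-positive with SAG and few with vehicle. If Gli1 rises but a second antibody also fails, use stably expressed tagged Smo at low levels, since overexpression sends it into cilia without agonist.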